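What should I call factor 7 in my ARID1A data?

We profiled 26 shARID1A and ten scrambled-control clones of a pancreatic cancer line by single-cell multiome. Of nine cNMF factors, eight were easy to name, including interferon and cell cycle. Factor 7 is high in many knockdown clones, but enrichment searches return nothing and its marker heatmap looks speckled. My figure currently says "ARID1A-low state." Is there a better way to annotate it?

Best answer: First find out whether those cells resemble each other. A speckled heatmap can mean that each cell expresses its own handful of the genes. "State" would then be misleading, and "residual" would throw away a real response. More enrichment searches cannot settle this.

Start from a joint fit of both arms, with usages summing to one per cell. Verify the rise with knockdown and see whether another factor holds baseline identity.

Two measurements carry most of the argument. For similarity, use each factor's top 20 genes and the top 5% of its nonzero-usage cells. Subsample up to 100 cells 200 times and compute median pairwise Pearson correlations between cells and between genes, with interferon as your reference. Also compute the gene correlations across equally sampled usage bins, to see whether they stay weak even at the top.

For dispersion, keep clones with 20 or more cells and find the median distance to each clone's centroid in 30 PCs. Correlate that with median usage by Spearman.

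Neither number means much without a null. Take 1,500 variable genes plus factor 7's top 50, shuffle each separately across cells, and rerun NMF at rank nine. Do this 30 times. Calculate each null factor's cell similarity and its correlation with the unshuffled dispersion. Then P = (1 + null values at least as extreme)/(1 + null factors), so your denominator is 271. Variability predicts unusually low similarity and unusually high dispersion correlation.

Shuffling cannot rule out depth effects, so repeat after depth matching and within shARID1A clones. Then use your ATAC reads: calculate entropy across each clone's cells for well-detected regulatory peaks, take the median, and correlate it with every factor's clone-level usage. See whether factor 7 stands out positively.

If it all agrees, write "signature-poor axis of transcriptional variability." Write "technical" if it follows quality, and otherwise "unresolved." Evidence for this pattern covers only some pancreatic lines, so replicate it, looking for the same properties even if the genes differ.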